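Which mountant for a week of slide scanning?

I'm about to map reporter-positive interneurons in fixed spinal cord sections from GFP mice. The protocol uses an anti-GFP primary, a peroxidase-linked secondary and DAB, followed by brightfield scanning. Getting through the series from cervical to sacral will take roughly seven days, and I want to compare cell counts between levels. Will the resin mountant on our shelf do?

Images like yours arise when the antibody finds GFP and the attached peroxidase converts DAB into an insoluble brown deposit. The scanner shines white light through the section and records where that deposit blocks it. GFP serves only as the antigen, and its job is finished once the stain has developed.

A week of acquisition does matter when you record GFP's own fluorescence in aqueous-cleared mouse cord. In ordinary index-matching solution, late regions turn out dimmer than early ones, which can pass for a difference between levels. There you would put 1% (w/w) EDTP (Quadrol) in the matching solution and the mounting agarose. But you are reading DAB in brightfield, and that deposit will be as dark on the seventh day as on the first.

So follow the standard routine:

1. Quench endogenous peroxidase, block the sections and apply the primary and secondary antibodies, washing after each antibody. Include a section without primary and, if available, one from a GFP-negative mouse.
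2. Develop all sections in DAB for the same time, with a mixture of spinal levels in each batch. Rinse well to stop the reaction.
3. Get the sections onto slides if they were stained free-floating, and counterstain lightly if you need landmarks.
4. Dehydrate through graded ethanol, then pass the slides through xylene or a substitute compatible with your resin.
5. Coverslip, and leave the slides flat until the resin has set.
6. Set white balance and shading correction on a blank area, then scan with constant illumination and exposure.
7. Count using the same cell criteria and section spacing at every level, with the controls as your guide to background.

Go ahead with the resin you already have, and scan the series in the order you planned.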